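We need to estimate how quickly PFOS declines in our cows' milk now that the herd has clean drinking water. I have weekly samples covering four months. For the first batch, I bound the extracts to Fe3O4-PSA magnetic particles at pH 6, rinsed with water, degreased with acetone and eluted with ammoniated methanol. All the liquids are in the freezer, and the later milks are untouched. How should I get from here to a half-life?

Long-chain PFAS can leave Fe3O4-PSA in plain acetone within 30 seconds, without any base. Your degreasing liquid therefore probably contains most of the PFOS. Choosing the basic eluate, as you would with a weak anion-exchange cartridge, risks fitting a curve to leftovers and non-detects.

Send the first batch's acetone fractions for analysis in polypropylene vials without PTFE liners, and keep the other liquids.

Check that choice first, because the evidence comes from one laboratory's particles and the split between successive fractions is inferred. Run blanks, unspiked milk and spiked milk through your sequence. Measure every fraction, adding labelled standards after elution so that they cannot conceal losses. Absolute recovery is 100 × (amount found − unspiked amount) / amount added, allowing for the aliquot taken.

For the untouched milk, remove fat before loading:

1. Add labelled standards to 2 g of milk. Extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
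2. Centrifuge, freeze the supernatant at −20 °C for an hour, and filter.
3. Dilute 1 mL twentyfold with water and adjust to pH 6.
4. Vortex with 20 mg of particles for ten minutes and separate magnetically.
5. Sonicate the particles in 2 mL of acetone for 30 seconds, and keep this liquid.
6. Remove the particles, evaporate nearly to dryness under nitrogen, and redissolve in 200 µL of methanol.

Aim for corrected recoveries of 70–120% and relative standard deviations below 20%. Before combining batches, process a control both ways, since a change in recovery could distort the slope.

Finally, plot the natural logarithm of concentration against time for each cow. If the points fall along a straight line with slope −k, the half-life is 0.693/k.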